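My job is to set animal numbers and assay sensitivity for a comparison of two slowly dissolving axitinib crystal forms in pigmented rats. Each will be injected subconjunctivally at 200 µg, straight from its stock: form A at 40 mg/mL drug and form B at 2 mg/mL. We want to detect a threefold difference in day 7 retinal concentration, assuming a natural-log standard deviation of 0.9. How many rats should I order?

Before calculating, I notice that equal doses will occupy very unequal spaces, 5 µL and 100 µL. A deposit's footprint governs its access to clearance as well as to absorption, so matching mass doesn't ensure matching delivery.

Form B will lie against more sclera and under more vascular conjunctiva. With sunitinib pamoate crystals, the smaller injection can yield several times more retinal drug, probably because blood and lymph remove less. I can't assume that axitinib follows suit, but if it does, volume alone could produce my threefold difference. More rats would just make me surer of a false advantage for A.

I'll therefore have B concentrated so that both forms go in at 5 µL with matched excipients, and verify the dose leaving the needle. A third arm will get A diluted to 100 µL with saline alone, which should reveal any large volume effect.

For 80% power at two-sided 5% significance, each comparison needs roughly 1 + 16(0.9/ln 3)² animals per group, which is 12. I'll order 36 rats and set the quantification limit for the dilute arm, allowing for levels twentyfold below those of concentrated A.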